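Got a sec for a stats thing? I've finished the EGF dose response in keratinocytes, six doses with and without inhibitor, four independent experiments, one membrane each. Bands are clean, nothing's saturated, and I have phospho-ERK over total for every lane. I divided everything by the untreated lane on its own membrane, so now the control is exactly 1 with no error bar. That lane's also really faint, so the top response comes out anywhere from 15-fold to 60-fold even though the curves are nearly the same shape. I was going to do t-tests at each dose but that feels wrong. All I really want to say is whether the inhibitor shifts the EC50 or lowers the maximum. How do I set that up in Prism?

Fit a curve to each condition in each experiment, then compare the fitted parameters with paired tests. First, though, drop the normalisation to untreated. Dividing by a faint, noisy band is almost certainly what's giving you that 15- to 60-fold spread.

1. Go back to the phospho/total ratios. Make an XY table with log EGF concentration as X and eight data sets, one per experiment and condition. Enter zero EGF about two log units below your lowest dose.
2. Choose nonlinear regression, then "log(agonist) vs. response, Variable slope (four parameters)". Six doses is thin for four parameters, so if the fits are unstable, analyse each experiment's pair together with a shared Hill slope. Share Bottom too if the inhibitor doesn't affect baseline.
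3. Copy the logEC50 values into a Column table, with control and inhibitor as columns and one row per experiment. Run a paired t-test. Taking the antilog of the mean difference and its confidence limits gives you the fold shift in EC50.
4. Put the Top values in another table and run a ratio paired t-test. This cancels each membrane's scaling and gives the inhibited maximum as a fraction of control.
5. For the figure, express every lane as a percentage of the fitted control Top on its own membrane, then plot the mean and SD. Your untreated point gets its error bar back. Don't scale each condition to its own 100%, which would erase any drop in maximum.

Check that the inhibitor curves actually plateau. If they're still climbing at the highest dose, you can't reliably separate a shifted EC50 from a lower maximum, so either report the response at that dose or extend the range.

Report both effects with 95% confidence intervals and n = 4. The inhibitor could do both, and a nonsignificant result with a wide interval leaves that effect unresolved.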